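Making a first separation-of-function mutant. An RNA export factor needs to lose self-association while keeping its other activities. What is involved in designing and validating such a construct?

I would design four to six substitutions at the self-association interface, expecting only one or two to separate the functions cleanly. Start with published mutants, or use a structure or AlphaFold oligomer model plus conservation. Choose residues buried between subunits, avoiding the folding core, RNA-binding surface and transport signals. Changing a hydrophobic contact to aspartate or arginine usually disrupts more effectively than alanine. Without a credible model, scan conserved patches with alanines.

Make the changes by site-directed mutagenesis in a tagged construct that you know works, and sequence each whole plasmid. Compare expression and localization with wild type first, and discard unstable mutants. Even changes far from a known nuclear localization signal (NLS) can disrupt localization, as L95D does in equine infectious anemia virus Rev. If that happens, choose another substitution, or try adding an SV40 NLS to both mutant and wild type and recheck.

Then show loss of self-association in two ways. Co-immunoprecipitation of differently tagged copies is a convenient screen, with RNase to exclude RNA bridging. SEC-MALS or mass photometry on purified protein gives direct evidence. Test mutant against both itself and wild type.

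Next, confirm what remains: folding by circular dichroism, RNA binding by gel shift or anisotropy, and export receptor binding by pulldown. Use a single-site RNA, because lost cooperativity can masquerade as defective binding.

Finally, measure export at matched protein levels, depleting any endogenous factor. Titrate the plasmid, since overexpression can hide a weakened interface. If export fails, restoring it with a fused heterologous oligomerization domain is particularly persuasive. Allow two to three months overall.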